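To watch a molecule, we usually hang something on it, and that cargo can change how it touches its partners.

Consider two proteins that can dock either way round. With a fluorescent dye attached, both arrangements still appear. Add a weak mutation and one disappears, although without the dye it remains the commoner of the two. The dye has been undermining it all along.

Or take the A2A receptor, which senses adenosine at the cell surface. A large purification tag on its inner tail leaves the binding of a blocking drug untouched. Yet much more stimulant is needed to produce a signal, probably because the tag crowds out a relay protein. Each molecule passes an easy test while carrying a handicap.

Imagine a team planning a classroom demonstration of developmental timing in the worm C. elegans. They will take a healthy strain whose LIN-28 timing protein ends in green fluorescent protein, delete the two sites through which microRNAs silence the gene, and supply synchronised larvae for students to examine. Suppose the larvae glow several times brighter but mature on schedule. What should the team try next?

Before reaching for a bigger deletion, they should ask how much work the glowing protein does. Healthy growth is their easy test, like drug binding for the receptor, and their edit, like the docking mutation, has been tried only with a label present. Here the label shrinks the effect. Tagged LIN-28 is slightly feeble, and a surplus of it falls short of delaying development. The team would be discarding an edit that works.

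Normal looks and normal protein levels do not stop a tag from hiding the consequences of overproduction. The next move is therefore the very same deletion in untagged worms, made by fresh injection because tag and edit lie too close to breed apart. Grow them at 15°C, where the delay is stronger, alongside both unedited parents. Students can then measure the extra protein in the green animals and score its consequences in the untagged ones.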